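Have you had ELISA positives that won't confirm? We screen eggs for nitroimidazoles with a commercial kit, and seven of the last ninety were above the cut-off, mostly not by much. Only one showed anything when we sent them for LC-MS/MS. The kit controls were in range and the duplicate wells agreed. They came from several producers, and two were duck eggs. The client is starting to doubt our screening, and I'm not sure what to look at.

Yes, this is common with egg ELISAs, and my best bet is matrix background against a cut-off that is too tight for your samples. Residual fat and protein reduce binding in a competitive assay, which reads as drug. Kit controls contain no egg and duplicate wells share an extract, so neither would reveal it. Duck eggs are fattier and may be outside the kit's validation.

The quickest check is to re-extract the six unconfirmed samples alongside known negative hen and duck eggs and a reagent blank. Run them as usual, with an extra hexane wash, and diluted twofold and fourfold. If the negatives sit near the cut-off, or the signal disappears with defatting or fails to dilute in proportion, suspect matrix. A raised reagent blank points to solvent residue or contamination. Cold centrifugation, avoiding the fat layer and evaporating just to dryness all help.

Also check how the eggs were kept between screening and confirmation. Metronidazole and hydroxymetronidazole can fall by more than half over a month in the fridge, so a weak true positive may no longer confirm, or repeat in your ELISA. If yours waited chilled for weeks, ask for fresh samples. In future, homogenise on arrival, freeze portions at −20 °C in the dark, as nitroimidazoles are also light-sensitive, and send one frozen, with a blind spike.

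If the signal persists and dilutes properly, the two methods may be measuring different things. Compare the kit's cross-reactivities with the confirmatory lab's analytes and limits, particularly for hydroxymetronidazole and HMMNI, and ask whether they saw traces below their reporting limit.

For the lasting fix, run at least 20 blanks from different producers, unspiked and spiked at your screening target with the least cross-reactive analyte you claim, over several days. Set the cut-off to catch at least 19 of the 20 spikes, and assess duck separately. If blanks and spikes overlap, add SPE clean-up or try another kit, since simply raising the cut-off risks missing real positives. Put a blank and a spiked egg on every plate.

I'd tell the client that the screen deliberately errs towards flagging, that six unconfirmed in ninety is about 7%, and that you are working to reduce it. Report these as "suspect, pending confirmation".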